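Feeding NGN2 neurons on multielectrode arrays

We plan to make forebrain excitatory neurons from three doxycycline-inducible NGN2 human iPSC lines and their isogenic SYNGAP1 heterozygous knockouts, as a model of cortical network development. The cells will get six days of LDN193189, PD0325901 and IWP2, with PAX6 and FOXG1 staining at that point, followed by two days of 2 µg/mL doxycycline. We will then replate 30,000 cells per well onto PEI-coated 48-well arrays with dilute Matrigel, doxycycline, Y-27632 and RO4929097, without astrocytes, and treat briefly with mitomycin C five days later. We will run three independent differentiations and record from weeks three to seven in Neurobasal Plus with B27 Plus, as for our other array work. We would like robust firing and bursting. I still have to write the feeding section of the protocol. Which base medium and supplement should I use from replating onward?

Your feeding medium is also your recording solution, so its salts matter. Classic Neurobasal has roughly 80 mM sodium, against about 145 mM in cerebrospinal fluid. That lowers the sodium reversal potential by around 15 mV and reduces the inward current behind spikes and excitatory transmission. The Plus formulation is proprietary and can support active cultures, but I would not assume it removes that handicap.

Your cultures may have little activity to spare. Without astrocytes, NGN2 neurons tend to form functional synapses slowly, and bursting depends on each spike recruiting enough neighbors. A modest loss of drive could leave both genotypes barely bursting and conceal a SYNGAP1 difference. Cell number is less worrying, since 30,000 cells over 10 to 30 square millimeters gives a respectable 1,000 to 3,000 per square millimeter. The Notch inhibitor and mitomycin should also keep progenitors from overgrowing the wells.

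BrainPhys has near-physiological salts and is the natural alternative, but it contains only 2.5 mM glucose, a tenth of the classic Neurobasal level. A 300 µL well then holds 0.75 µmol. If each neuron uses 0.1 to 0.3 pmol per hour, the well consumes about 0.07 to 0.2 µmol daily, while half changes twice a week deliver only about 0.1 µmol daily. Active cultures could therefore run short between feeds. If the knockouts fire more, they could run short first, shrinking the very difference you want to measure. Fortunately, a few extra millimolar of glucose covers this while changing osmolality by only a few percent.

Still, Plus already serves your other array work, so I would keep it for recording rather than take on a new base. The supplement raises a different question: what will it signal to cells only two days into NGN2 induction? Ordinary B27 contains vitamin A, and I would assume the proprietary Plus version also supplies retinoids. These are posteriorizing cues, and cells this young may remain responsive despite their earlier patterning. You could end up with active networks that are a poor model of cortex, with nothing in the recordings to warn you.

Use standard Neurobasal with B27 without vitamin A, along with your planned additives, for about the first seven days after replating. That covers the period of cell cycle exit and the mitomycin treatment, when I would expect the risk to be greatest. Then change to Neurobasal Plus with B27 Plus and maintain it with half changes through week seven. Stain spare wells for FOXG1 and TBR1 a week after the switch, since your check before induction cannot detect a later drift.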